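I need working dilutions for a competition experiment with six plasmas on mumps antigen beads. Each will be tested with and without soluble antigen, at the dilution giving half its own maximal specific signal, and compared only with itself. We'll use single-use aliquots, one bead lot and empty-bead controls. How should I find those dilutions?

Freeze-thaw damage is the obvious concern, but your single-use aliquots avoid repeated thawing.

A target defined by each curve's own maximum ignores how high that maximum is. Plasma plateaus on beads can differ by orders of magnitude, for reasons not established, so EC50 can rank antibody levels much worse than signal or area does.

That error arises when midpoints stand in for amounts across samples. Your plateaus may well differ, but the midpoint itself is what you want.

Titrate each plasma across its full curve, starting with eight fourfold dilutions from 1/25. Subtract the empty-bead signal, fit a separate four-parameter curve to each, and use its EC50 as that plasma's working dilution.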